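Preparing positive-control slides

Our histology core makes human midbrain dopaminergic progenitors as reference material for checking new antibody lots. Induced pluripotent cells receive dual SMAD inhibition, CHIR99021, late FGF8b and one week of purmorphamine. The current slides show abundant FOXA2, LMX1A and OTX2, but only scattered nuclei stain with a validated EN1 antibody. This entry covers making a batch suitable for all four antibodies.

1. Continue 2 µM purmorphamine from day 1 through patterning in half the wells, because stopping after a week can leave EN1 low even when FOXA2 is everywhere.
2. Match all other conditions, including fixation day, because WNT, FGF8 and culture age also influence EN1.
3. Score EN1/LMX1A double-positive cells against total nuclei. FOXA2, LMX1A and OTX2 percentages can stay flat while EN1 climbs substantially.
4. Adopt the higher-scoring schedule if it preserves FOXA2 and OTX2 across at least three differentiations, since the benefit has had little independent testing.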